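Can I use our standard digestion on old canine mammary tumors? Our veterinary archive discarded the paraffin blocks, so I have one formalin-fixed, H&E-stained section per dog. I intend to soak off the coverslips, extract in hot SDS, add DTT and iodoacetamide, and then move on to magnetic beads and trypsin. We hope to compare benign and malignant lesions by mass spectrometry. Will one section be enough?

Your sections contain eosin, the probable reason that reducing and alkylating in H&E lysate can sacrifice up to 80% of the peptides. One section stands a better chance if you change the order. Extract without DTT or iodoacetamide, bind to SP3 beads in 70% acetonitrile, and wash with 70% ethanol twice and acetonitrile once. Only then reduce, alkylate and digest in ammonium bicarbonate. Expect roughly normal recovery. The evidence comes only from human brain, so first try both orders on expendable dog tissue, comparing fluorometric peptide yields from equal stained and unstained amounts.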